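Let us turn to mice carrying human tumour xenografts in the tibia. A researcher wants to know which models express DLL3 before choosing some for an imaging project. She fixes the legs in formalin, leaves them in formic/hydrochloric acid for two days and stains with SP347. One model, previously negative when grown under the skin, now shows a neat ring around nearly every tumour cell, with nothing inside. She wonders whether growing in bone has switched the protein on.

Most of us would say yes, since acid supposedly only takes signal away. Yet prolonged strong acid can also put false SP347 staining on membranes, and genuine expression usually gives cytoplasmic granules. She should call this model indeterminate and leave it out of her positive group. She cannot call it negative, because the acid may have erased real expression. Next, she should stain undecalcified tumour scooped from a tibial lesion. The evidence comes only from cell lines, so she should also give known negative tumour the same two-day bath and look for rings.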